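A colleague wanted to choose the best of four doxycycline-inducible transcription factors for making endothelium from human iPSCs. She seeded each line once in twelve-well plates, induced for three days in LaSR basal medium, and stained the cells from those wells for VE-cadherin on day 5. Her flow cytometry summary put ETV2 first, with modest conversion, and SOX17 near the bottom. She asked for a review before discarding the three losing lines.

Repeat the screen with day 2 replating and alternative induction media before discarding anything. Induce every factor in LaSR basal, mTeSR and plain DMEM/F12, keeping growth factors and prior maintenance medium constant. In each medium, leave some wells undisturbed. Dissociate the others with Accutase on day 2 and reseed at about 18,000 cells/cm² on laminin-511 fragment, with 5 µM Y-27632 and continued doxycycline. Include uninduced controls.

Her single condition can hide a capable factor. Sparse replating can take SOX17 from a few percent VE-cadherin-positive cells to over 40%, with no longer induction or added growth factor. Even her winner may be underrated, since unpassaged ETV2 cultures can go from roughly a third converted in LaSR basal to over 90% in DMEM/F12.

The replating evidence rests mainly on one SOX17 line, and factors may prefer different media, so she needs the whole grid and a second line for hits. She should score VE-cadherin, CD34 and CD31 separately. A factor that stays low across media, densities and induction lengths, despite verified expression, can then go.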